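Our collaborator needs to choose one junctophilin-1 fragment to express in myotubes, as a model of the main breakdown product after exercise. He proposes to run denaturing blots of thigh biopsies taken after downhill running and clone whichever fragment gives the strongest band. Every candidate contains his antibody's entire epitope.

Fragments sharing an epitope can give very different signals per molecule. This happens with purified junctophilin-2, and if it extends to junctophilin-1 in biopsies, he could clone a minor product. He should partially digest purified junctophilin-1 with calpain, then blot and Coomassie-stain matching dilutions. Dividing stain intensities by sequence masses gives approximate molar ratios to compare with the blot's. Agreement supports ranking those fragments by signal, while disagreement calls for trying another antibody. For now, he should track each band against its own pre-exercise level and postpone ordering the construct.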